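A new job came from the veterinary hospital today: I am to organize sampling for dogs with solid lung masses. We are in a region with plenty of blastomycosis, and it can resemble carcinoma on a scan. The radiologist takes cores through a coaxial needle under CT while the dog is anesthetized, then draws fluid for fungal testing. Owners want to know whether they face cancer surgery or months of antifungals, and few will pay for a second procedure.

What worries me is a core that shows only inflammation when the dog has carcinoma. If all the fluid goes for fungal testing, I lose a second chance to see tumor. In people, an aspirate cell block performs worse than cores but fails in different patients, so using both may cut missed cancers by about half. That evidence is limited, and I cannot assume the same gain in dogs.

I will have two or three cores fixed in 10% formalin, with fungal stains requested. If the dog is stable, the radiologist can then connect a 10 mL syringe to the introducer and aspirate before pulling it out. Microbiology gets its agreed volume unfixed, with a warning that we suspect Blastomyces. Everything left goes into formalin for a paraffin block, regardless of core quality.

Cancer in either preparation counts, and finding yeast will not close the case on a suspicious mass. To learn whether this pays off, I will follow the dogs and calculate the share of confirmed cancers that only the block revealed.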